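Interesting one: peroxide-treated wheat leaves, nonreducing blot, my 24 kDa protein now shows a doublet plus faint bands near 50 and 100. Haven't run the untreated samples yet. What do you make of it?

My best guess for the doublet is reduced and internally oxidized monomer. The upper bands could be a dimer and tetramer, but near 50 kDa I would first suspect Rubisco large subunit. You can't credit the peroxide until you have seen the untreated samples.

There are three possibilities to separate:

1. The protein oxidized in the leaf. The extra bands should be stronger after treatment and collapse with DTT. The lower monomer band is usually the oxidized one, because it is more compact.
2. It oxidized during extraction, helped by leftover peroxide. Rinse and freeze the leaves, grind in 10% TCA, wash the pellet with acetone, and dissolve it in SDS buffer near pH 7 with 20 to 50 mM NEM to block free thiols. Bands that vanish with this preparation probably formed after grinding.
3. Some bands are unrelated to disulfides in your protein. With some antibodies, Rubisco gives more nonspecific signal when unreduced, so a 50 kDa band that vanishes with DTT can still be background. If bands survive DTT, consider cross-reaction, or clipping or another modification for the doublet.

I would run treated and untreated samples on one gel, both NEM-blocked, each with and without 100 mM DTT. Leave an empty lane or two between reduced and nonreduced sets, because DTT diffuses sideways. Stain with Ponceau and see whether the 50 kDa signal matches Rubisco in position and shape. A real dimer could run there too, so check a match on unreduced samples using preimmune serum, Rubisco-depleted extract or a knockout.

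If the upper bands prove specific, reducible and peroxide-dependent, they could still be disulfides with other proteins. Immunoprecipitation followed by mass spectrometry would help distinguish those from your protein pairing with itself.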